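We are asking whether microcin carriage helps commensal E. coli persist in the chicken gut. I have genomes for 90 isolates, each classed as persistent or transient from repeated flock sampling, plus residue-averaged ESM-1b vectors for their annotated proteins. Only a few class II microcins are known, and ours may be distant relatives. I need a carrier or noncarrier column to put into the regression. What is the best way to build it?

Most people would take the nearest cosine neighbors of known microcins and enter a zero wherever nothing convincing appears. At genome scale, however, cosine can overlook a divergent microcin whichever query you use. Real carriers would enter your regression as noncarriers, which could weaken or distort the association. Build the column this way instead.

1. Go back to the assemblies and collect every six-frame open reading frame (ORF) of 30–150 residues, because annotated proteins may omit microcins.
2. Compute residue-averaged ESM-1b vectors for those ORFs and for full-length known microcins. Apply no scaling.
3. Within each genome, order ORFs by increasing Manhattan distance to each query, d = Σ|qᵢ − xᵢ|, where q and x are the query and ORF vectors. Your zeros depend most on this step. Euclidean distance is a fair substitute, but on unit-normalized vectors it simply returns cosine's ordering. The lost length information may be what hurts cosine, though that is unproven.
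4. Validate before scoring any isolate. Support for this approach is thin and reports from other groups are mixed. With self-matches excluded, known microcins must retrieve each other among the first five hits in a complete genome, since a small subset can conceal failure. Accept standardization or a different metric only if it matches or beats that performance.
5. Chart the nearest 50 distances for every query, and shortlist ORFs that repeatedly take the top two places with a clear break after them.
6. Screen out false positives, which may be numerous. Seek a 15–18-residue leader of the double-glycine type, hydrophobic residues at −4, −7 and −12 from the cut, around 12–26% glycine, and neighboring genes for a peptidase-containing ABC exporter and a membrane fusion protein.
7. Search each genome for that exporter in its own right.

Score supported hits as putative carriers. Mark isolates with an exporter but no candidate as unresolved. Label the remainder "not detected" only after the validation succeeds, and then fit your model.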